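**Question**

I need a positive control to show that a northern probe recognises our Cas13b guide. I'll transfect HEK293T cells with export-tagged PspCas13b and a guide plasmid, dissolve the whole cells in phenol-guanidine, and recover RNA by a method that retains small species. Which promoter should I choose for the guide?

**Best answer**

Losing such a short RNA during purification is the usual fear, but your recovery method covers it.

You do have partners that may settle in different compartments, and incomplete delivery can mislead. A chloroplast membrane protein, for instance, can stop in the organelle's fluid in unlit leaf cells, probably for lack of a proton gradient. Likewise, U6 guides remain mostly nuclear, which weakens cytoplasmic Cas13 and is why translation blocking calls for exported U1 guides.

That matters only when the readout depends on location. Your lysis dissolves nuclei along with everything else, so retained guide reaches the blot anyway. Use an ordinary U6 cassette with its usual terminator, and run RNA from untransfected cells in the next lane.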